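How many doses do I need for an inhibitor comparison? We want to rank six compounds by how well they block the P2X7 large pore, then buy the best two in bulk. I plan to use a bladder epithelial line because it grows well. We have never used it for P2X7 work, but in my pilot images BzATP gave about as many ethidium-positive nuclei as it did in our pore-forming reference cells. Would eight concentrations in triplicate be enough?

Before choosing doses, check that this line has the pore you want to block. Ethidium is small, and cells with restricted permeability can stain as often as your reference while excluding larger dyes. You could end up ranking inhibitors of a different entry route.

Test ethidium and the larger TO-PRO-3 in parallel wells of both lines, using vehicle, BzATP, and BzATP with an established selective antagonist. Take images every few seconds for at least 20 minutes at 37°C and stable pH. Score attached cells against each dye's vehicle mean plus three standard deviations. Compare onset times as well as percentages, since equal endpoints can conceal delayed entry.

If both dyes show antagonist-sensitive uptake, your eight-point ethidium curves are a reasonable plan. If only the reference admits TO-PRO-3, even after longer or stronger stimulation, rank the compounds in the reference cells instead. If neither line admits it, fix the assay first. How often cell lines show this mismatch is unknown, so find out about yours before ordering.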